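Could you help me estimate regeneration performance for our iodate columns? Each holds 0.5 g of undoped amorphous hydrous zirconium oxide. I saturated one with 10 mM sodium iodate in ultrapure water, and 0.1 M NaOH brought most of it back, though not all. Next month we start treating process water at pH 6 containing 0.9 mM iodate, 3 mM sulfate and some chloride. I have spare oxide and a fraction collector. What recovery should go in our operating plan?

Provisionally, plan on nearly complete recovery from a much smaller loading, a few tenths of a millimole per gram.

The residue you saw belongs to the way you loaded that column. Concentrated pure iodate leaves some material that alkali cannot remove, whereas more dilute iodate with sulfate usually leaves very little. Your present percentage would probably be too pessimistic. Subtracting your residue per gram would be worse, since it could equal everything the column binds in service. Get the working figure this way.

1. Pack fresh oxide and feed it your actual water at pH 6. This choice matters most. If you must use a simulant, match the iodate and include the 3 mM sulfate, because chloride and nitrate compete too weakly to replace it.

2. Collect fractions until effluent iodate settles at the feed value. Calculate q = Σ(C₀ − C)ΔV/m, where C₀ and C are feed and effluent concentrations, ΔV is fraction volume and m is oxide mass. Sulfate can displace iodate and push C above C₀, so continue through any overshoot and keep the negative terms.

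3. Rinse briefly, then strip with 0.1 M NaOH until release is negligible. Divide the amount released by qm. Confirm any shortfall by measuring iodine on the solid, using a duplicate column if necessary.

4. Rinse and pass 0.1 M HCl until the outlet pH matches the inlet. Without acid, expect to lose half or more of the next uptake.

5. Run several cycles and report the first separately, since fresh oxide can return less even with sulfate present.

Sulfate plausibly competes for the sites that bind irreversibly, but lower iodate concentration may also explain the cleaner stripping. To distinguish them, load at 0.9 and 10 mM, each with and without sulfate, and strip identically. These expectations rest on small columns, so check again if you move to trace iodate, sulfate-free water or long contact times.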